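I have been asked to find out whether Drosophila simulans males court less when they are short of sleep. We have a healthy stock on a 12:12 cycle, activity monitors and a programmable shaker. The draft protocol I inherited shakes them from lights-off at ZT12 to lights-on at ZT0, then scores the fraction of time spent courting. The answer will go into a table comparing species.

A quick run could get simulans labeled resistant when even melanogaster courts almost normally after that schedule. In melanogaster, a deficit appears with ZT16-ZT4 and becomes severe with 16 hours. That pattern has a narrow evidence base and may not transfer, so I need a pilot.

I will cross 12 and 16 hours with endings at ZT0 and ZT4, shaking for 15 seconds per minute. Each ending gets unshaken controls. About 24 males per group will have a 10-minute test half an hour afterward.

This species might also tolerate jostling differently. Window length times shaking fraction gives four hours of motion for ZT12-ZT4, so I will deliver those four hours over ZT20-ZT4 too, at 30 seconds per minute. Both groups then have equal recovery time. Much better courtship after the compressed window would point to prolonged sleep loss.

I also want walking records, plus sleep loss and rebound in siblings, measured against the same hours before treatment. The table entry must state the window I used.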